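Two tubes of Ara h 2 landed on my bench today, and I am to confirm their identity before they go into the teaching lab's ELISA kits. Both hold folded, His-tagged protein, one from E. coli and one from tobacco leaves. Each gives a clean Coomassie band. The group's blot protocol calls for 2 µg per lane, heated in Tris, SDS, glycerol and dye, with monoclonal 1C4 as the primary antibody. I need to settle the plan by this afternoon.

I should run the protocol as written and take a band of the expected size as support for identity. The buffer lacks reductant, which would worry me with natural Ara h 2 from roasted peanuts, because 1C4 can miss that material completely until it is reduced. Both of my tubes are recombinant, however, and 1C4 recognizes the bacterial and plant products with or without DTT. Nothing here calls for a new buffer or extra lanes. I will blot them today and record the result as applying to these two preparations.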